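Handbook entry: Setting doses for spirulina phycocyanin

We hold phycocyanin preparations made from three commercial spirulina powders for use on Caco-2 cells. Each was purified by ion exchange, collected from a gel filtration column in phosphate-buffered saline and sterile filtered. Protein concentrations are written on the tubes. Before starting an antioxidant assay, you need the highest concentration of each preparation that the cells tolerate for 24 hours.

1. Check how the sample was made. Crude lysates of dried algae carry soluble residues, possibly growth-medium salts, that can exaggerate toxicity, so powders for those lysates are washed in isotonic medium before disruption. These samples have been through gel filtration, which has already replaced the small solutes with a known buffer. Use them as they are.
2. Prepare tenfold dilutions in culture medium, based on protein concentration. Wide steps locate the limit with little material.
3. Keep the proportion of saline equal across treated wells, and include saline controls and untreated cells. This separates the effect of the preparation from that of diluting the medium.
4. Expose the cells for the full 24 hours, because a shorter test can miss slow damage.
5. Measure viability against cell-free blanks at each dose, since phycocyanin absorbs light and fluoresces.
6. Repeat with twofold steps near the threshold to define it more closely.
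7. Work at about half the highest tolerated concentration to leave a margin, and confirm viability there.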